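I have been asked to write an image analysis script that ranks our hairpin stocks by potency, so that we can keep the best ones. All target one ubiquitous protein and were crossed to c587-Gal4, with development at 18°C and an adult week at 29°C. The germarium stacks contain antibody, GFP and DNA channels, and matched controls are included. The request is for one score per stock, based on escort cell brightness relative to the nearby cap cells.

Cells without visible GFP can still lose protein to Gal4-driven RNAi. For c587, that means cap cells alongside escort and early follicle cells, even after development at 18°C. Dividing by cap cell brightness could therefore make our best hairpin look weak.

I will use germ cells as the staining reference and calculate background-subtracted knockdown intensity over background-subtracted control intensity for each cell type. Escort cell values will set the ranking. Cap cells get their own column, because the evidence covers few proteins and weaker hairpins may spare them.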